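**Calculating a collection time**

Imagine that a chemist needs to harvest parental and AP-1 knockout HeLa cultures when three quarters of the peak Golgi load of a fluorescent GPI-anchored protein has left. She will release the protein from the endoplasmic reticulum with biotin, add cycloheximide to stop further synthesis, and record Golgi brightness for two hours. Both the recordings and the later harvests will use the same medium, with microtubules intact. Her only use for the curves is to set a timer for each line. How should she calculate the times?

The usual approach is to time the fall in Golgi fluorescence, and its flaw is that it counts departures without showing how cargo left.

Let G be the background-corrected Golgi signal, A the arrival rate, and k the fraction leaving per minute by all routes together. Then dG/dt = A − kG. Once arrival has ended, and with k roughly constant, G(t) = G₀ exp(−kt). Each halving therefore takes ln(2)/k, and reaching one quarter takes two halvings.

Because k is a total, an unchanged value cannot show that a sorting factor is unimportant. In HeLa cells, knocking out the adaptor AP-1 barely alters exit of GPI-anchored cargo with microtubules intact, but makes it take 1.5 to 2 times as long as in controls when nocodazole removes them. Anyone judging AP-1's contribution needs both conditions.

The chemist, however, needs only bulk exit speed in intact cells. That total is exactly what her curves measure, whatever carriers do the work. She should record them as planned and set each timer to the time after biotin at which that line's signal falls to one quarter of its peak.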